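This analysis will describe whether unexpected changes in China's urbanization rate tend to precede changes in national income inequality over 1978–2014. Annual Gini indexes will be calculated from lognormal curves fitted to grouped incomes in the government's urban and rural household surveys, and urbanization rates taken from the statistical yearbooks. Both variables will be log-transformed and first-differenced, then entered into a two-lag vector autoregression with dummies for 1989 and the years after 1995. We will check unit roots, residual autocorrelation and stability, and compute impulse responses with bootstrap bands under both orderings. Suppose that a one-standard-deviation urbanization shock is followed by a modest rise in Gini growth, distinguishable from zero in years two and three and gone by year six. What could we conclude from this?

Let's trace what the response measures. We take the part of urbanization growth that the model could not predict and ask how growth in the fitted Gini moves afterwards. With no relationship, we would expect a response scattered around zero, with bands generally covering it.

Could the Gini method supply the pattern? Lognormal fits miss some of the upper tail, and other methods give different levels. But log differencing removes a constant proportional error and leaves little of a slowly drifting one. To manufacture our result, the error would have to change repeatedly two to three years after urbanization surprises. We have no particular reason to expect that, so another Gini series would more likely alter the size than erase the pattern.

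We should also notice that a national Gini uses urban and rural population shares as weights, so urbanization can move it arithmetically. That effect acts mainly in the same year, although persistent urbanization growth could carry some forward. Comparing both orderings helps with the same-year attribution, and any remaining composition effect is still a real change in national inequality.

Provided the diagnostics pass and both orderings agree, we can conclude that unexpected increases in urbanization tended to precede modestly faster growth in measured inequality over 1978–2014, most clearly two to three years later. The fading by year six applies to growth, so the Gini level may remain higher, which the cumulative response would show. With about 34 usable years the magnitude is approximate, and the finding describes timing without establishing causation.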